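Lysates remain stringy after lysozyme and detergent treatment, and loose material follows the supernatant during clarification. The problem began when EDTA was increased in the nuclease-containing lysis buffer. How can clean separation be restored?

The extra EDTA is almost certainly chelating the magnesium your nuclease needs. Undigested DNA keeps the lysate stringy and stops debris from packing, so restore free magnesium before spinning.

1. Rescue the current lysate by adding MgCl2 to about 5 mM above the EDTA concentration, for example 15 mM for 10 mM EDTA. For DNase I, also add 1 mM CaCl2. Check the pH, because chelation releases protons.
2. Add fresh DNase I at 10 to 20 µg/mL or Benzonase at 25 to 50 U/mL. Mix gently for 15 to 30 minutes at room temperature, or about an hour on ice.
3. Once the lysate falls from a pipette in separate drops, clarify at 15,000 to 20,000 × g for 20 minutes, or your usual lower speed if the target is very large. Pipette off the supernatant, leaving a little above the pellet.

Next time, return to the original EDTA concentration or, if the increase improved lysis, add magnesium and nuclease after the lysozyme and EDTA step.

If an aliquot does not thin within about 15 minutes, try a new nuclease stock and check the salt, since activity falls considerably above about 150 to 200 mM. Dilution also helps dense lysates. If your target cannot tolerate magnesium, shear the DNA with brief sonication on ice, accepting some risk to fragile assemblies.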